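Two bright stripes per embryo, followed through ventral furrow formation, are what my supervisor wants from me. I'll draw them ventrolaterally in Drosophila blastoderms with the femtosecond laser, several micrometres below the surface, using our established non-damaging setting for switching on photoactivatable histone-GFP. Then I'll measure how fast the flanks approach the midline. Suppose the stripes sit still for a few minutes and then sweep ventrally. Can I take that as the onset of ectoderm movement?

A stripe that waits and then moves would mean something different if I were cauterizing tissue to immobilize it. Hands-on experience with fly gastrulae is that burns placed 2–5 μm beneath the surface restrain the epithelium and then detach. In such a movie, the start of motion could simply be the moment an anchor failed.

Here the laser only switches on a fluorescent histone, at a dose that leaves the cells undamaged. I am making no burn and no attachment to the vitelline membrane, so there is nothing to break loose or tear away from. The labelled nuclei are free to travel with their cells from the first frame, and a focus below the surface is right because that is where the nuclei are.

I can therefore read the movies in the ordinary way. I'll activate the stripes at nuclear depth and plot each one's distance from the ventral midline against time. I'll take the start of sustained ventral displacement as the onset of flank movement, and the slope after it as the speed.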